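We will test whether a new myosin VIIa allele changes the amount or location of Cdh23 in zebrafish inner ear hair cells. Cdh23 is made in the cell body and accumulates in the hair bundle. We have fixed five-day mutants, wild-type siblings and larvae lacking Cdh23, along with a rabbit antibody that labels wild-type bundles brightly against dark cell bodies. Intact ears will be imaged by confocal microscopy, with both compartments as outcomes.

The usual choice, a fluorophore-conjugated secondary, could hide the main phenotype. Impaired transport may still supply enough Cdh23 to label bundles, while the sparse cell-body pool stays below detection in every genotype. Our wild-type cell bodies are already dark, so a loss there would be invisible. We will therefore use tyramide amplification for that compartment.

**Staining after the primary**

1. Wash five times for 30 minutes in PBS with 0.01% Tween-20.
2. Postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock.
3. Incubate in biotinylated anti-rabbit secondary (1:250) overnight at 4°C, then repeat the washes.
4. Premix avidin and biotinylated peroxidase (Vectastain Elite ABC), each 1:100 in azide-free block, for 20 minutes. Apply for 25 minutes.
5. Wash at least four times for 5 minutes.
6. Develop for 20 minutes in fluorescent tyramide, 1:50 in prewarmed amplification buffer.
7. Stop and wash repeatedly in cold 0.1 M Tris (pH 7.5), 0.15 M NaCl and 0.1% Tween-20.
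8. Mount in antifade and collect roughly 0.8 µm sections through whole cells.

**Pilot and controls**

We will adjust antibody dilution and development time until wild-type cell bodies clearly exceed background without the reaction plateauing. Only then will we stain all genotypes, under identical conditions. Cytoplasmic signal must drop in larvae lacking Cdh23. Omitting the primary will reveal secondary binding and endogenous biotin or peroxidase.

**Analysis**

Bundles will be scored separately in a parallel set stained with a conjugated secondary. This set also lets us compare the methods ourselves, since the evidence for amplification is qualitative and narrow. Because tyramide signal is nonlinear, we will describe mutant cell bodies as weaker, similar or stronger, without claiming fold changes in protein or resolving fine puncta.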